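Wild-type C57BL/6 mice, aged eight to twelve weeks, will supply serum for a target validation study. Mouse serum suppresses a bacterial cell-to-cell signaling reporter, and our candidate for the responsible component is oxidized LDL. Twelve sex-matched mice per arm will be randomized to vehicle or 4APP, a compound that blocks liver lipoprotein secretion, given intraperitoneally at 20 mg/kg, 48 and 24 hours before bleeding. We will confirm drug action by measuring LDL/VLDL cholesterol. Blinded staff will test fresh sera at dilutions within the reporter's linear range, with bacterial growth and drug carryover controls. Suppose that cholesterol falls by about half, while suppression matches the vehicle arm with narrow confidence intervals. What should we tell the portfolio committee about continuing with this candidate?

The narrow intervals would show convincingly that 4APP left suppression unchanged. Whether that counts against oxidized LDL depends on how much of it the drug removed.

Residual drug or slowed bacterial growth could suppress the reporter and conceal a loss of activity, but your controls address both. Saturation is another possibility, because half the lipoprotein remains, and an inhibitor present in excess can be halved without visible effect. Your dilutions largely answer that, provided suppression weakens as serum is diluted. Halving the responsible component should then resemble one extra twofold dilution, which you would detect.

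That argument, though, requires oxidized LDL itself to have halved, and you are measuring LDL/VLDL cholesterol. Oxidized particles are a small fraction of that pool, and their abundance depends on oxidant production and clearance as well as on lipoprotein supply. For illustration, if one particle in a hundred is oxidized, halving the pool still leaves about fifty times as many particles as are needed to supply that fraction. If oxidants are limiting, the oxidized amount might barely move. Blocking secretion also traps fat in the liver, and any resulting oxidative stress could increase the share that is oxidized. Cholesterol could therefore fall exactly as intended while your candidate stays constant. You would then see matching suppression whether or not the candidate was responsible, and more mice would not separate those explanations.

Tell the committee that this result alone would justify neither dropping nor advancing oxidized LDL. I can't predict whether its level will hold steady, but I am quite sure cholesterol cannot settle that. Ask to continue through one limited decision step, in which you measure oxidized LDL in the same sera with an assay validated for mice, and test suppression after verified immunodepletion, with mock-depleted and add-back samples. If the candidate is largely removed and suppression persists, stop the project. If suppression falls and returns with add-back, it deserves further funding.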